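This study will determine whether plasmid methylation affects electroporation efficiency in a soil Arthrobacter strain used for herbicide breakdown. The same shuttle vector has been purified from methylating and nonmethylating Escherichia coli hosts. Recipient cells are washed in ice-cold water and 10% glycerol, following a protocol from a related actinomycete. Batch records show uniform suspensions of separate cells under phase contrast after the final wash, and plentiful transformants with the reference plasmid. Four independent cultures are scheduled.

The existing cold preparation will be retained. A borrowed wash temperature needs reconsidering when cells clump and yields are poor, since aggregation probably limits contact with DNA. In that circumstance, room-temperature washes would be tested first. This strain stays dispersed through the last wash and already transforms well, so no temperature comparison is needed.

1. Each culture will be harvested at the usual density and washed on ice. Its appearance will be entered in the batch record as normal.
2. Both plasmid stocks will be quantified by fluorometry, checked on a gel and diluted to the same concentration in the same low-salt solution.
3. Every batch will supply duplicate aliquots for each stock, one for the reference plasmid and one without DNA. Aliquots will be pulsed in random order with identical settings and recovered for equal times.
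4. Serial dilutions will be spread on selective agar and counted under coded labels after a fixed incubation.
5. Pulses that arc will be excluded and reported. A batch will be repeated if its no-DNA control grows or its reference yield falls outside the laboratory's established range.
6. Efficiency will be calculated as colonies/(micrograms of DNA × fraction of the recovery plated), with dilution included in that fraction. Aliquots yielding no colonies will be reported as below the detection limit.
7. Several colonies from each group will be checked by PCR. Negative colonies will be retested, because colony PCR can miss true transformants.
8. Duplicates will be averaged, and the difference in log10 efficiency between stocks will be calculated within each culture. The mean difference and its 95% confidence interval, using a t distribution with three degrees of freedom, will be converted back to a ratio.

The report will show all four paired results and limit its conclusion to this strain and these plasmid preparations.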